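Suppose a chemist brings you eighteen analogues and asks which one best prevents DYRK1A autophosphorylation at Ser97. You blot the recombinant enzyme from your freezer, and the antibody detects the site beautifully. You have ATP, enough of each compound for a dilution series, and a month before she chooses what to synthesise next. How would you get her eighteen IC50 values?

Most of you would strip the phosphate off and add ATP. But this reaction happens once, as the kinase folds, and mature enzyme essentially won't repeat it. Could you grow wild type in the cold instead? You would get a faint band that stays faint. Ser97 seems to need prior phosphorylation of an activation-loop tyrosine, and cold may suppress that too.

So you do two things together. You imitate the earlier step with Y319E or Y319D, and you express that mutant in E. coli at 6 °C. Don't try the same substitutions at Tyr321, because the protein aggregates.

Use a cold-shock vector and 1 mM IPTG for 24 hours, purify cold, and leave the kinase on its beads. Check that ATP raises p-Ser97. Then, at 37 °C, give it 30 minutes with compound, another 30 with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Blot, subtract the no-ATP signal throughout, divide by the corrected vehicle signal, and fit a four-parameter logistic curve.

Your mutant probably captures only part of folding, so confirm her best analogues on wild type, adding them before cell-free translation.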